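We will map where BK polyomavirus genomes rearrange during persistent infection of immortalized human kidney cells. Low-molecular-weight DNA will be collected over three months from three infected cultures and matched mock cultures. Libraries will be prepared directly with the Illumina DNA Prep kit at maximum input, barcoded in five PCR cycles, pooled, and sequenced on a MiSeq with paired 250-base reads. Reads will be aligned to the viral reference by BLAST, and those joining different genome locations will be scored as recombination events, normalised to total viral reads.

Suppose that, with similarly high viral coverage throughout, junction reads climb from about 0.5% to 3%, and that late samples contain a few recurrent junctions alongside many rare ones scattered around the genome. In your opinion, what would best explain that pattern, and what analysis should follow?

A junction must survive replication, extraction, library preparation and alignment to be counted. Low-molecular-weight extraction retains full-length and deleted viral circles but leaves most integrated DNA behind, so the result describes the episomal pool. Tagmentation samples those circles directly, without the strong advantage that whole-genome PCR would give shorter variants.

Library PCR could create false junctions when incomplete products prime on other viral fragments. However, there is no fragment ligation step, and five cycles offer little opportunity for this. With similar input and viral coverage, the background should also stay roughly constant. It could contribute to the initial 0.5% and the rare junctions, but would have to increase at least sixfold to explain the rise.

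At alignment, reads crossing the ends of a linear reference can look rearranged because the genome is circular. For 250-base reads on roughly 5 kb, these would make up a steady few percent. The low baseline suggests they are already excluded, and they could not produce the trend. Finally, normalisation gives junction abundance, so one event copied many times contributes many reads.

The best explanation is recombination at many sites during infection, followed by expansion of a few variants. The recurrent junctions most likely involve the non-coding control region, where deletions and duplications can increase early gene expression and replication. The next analysis should remove duplicates, cluster junctions in circular coordinates, and track each through every culture, against the earliest samples and mocks. Junctions should then be classified as deletions, duplications or inversions, examined for microhomology, and mapped onto control-region blocks and coding sequences. Different junctions affecting the same region in separate cultures would support selection, whereas identical ones could come from the inoculum. Long reads can establish whether the expanded variants are complete or defective genomes.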